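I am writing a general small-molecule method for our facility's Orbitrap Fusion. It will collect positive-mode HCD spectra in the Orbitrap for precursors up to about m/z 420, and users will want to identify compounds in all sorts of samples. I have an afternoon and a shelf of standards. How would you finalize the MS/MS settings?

The usual practice is to scan from m/z 50, but on a Fusion that can leave fragments faint above roughly five times the start, degrading spectra for precursors beyond 250. The evidence is slight and not every lab sees it, so spend your afternoon checking.

Infuse a standard near 400 with fragments straddling 250. Toggle only the start, between 50 and 85, several times, and compare absolute intensities. If the heavier ions reliably strengthen while those at 85–250 hold, set 85 and accept losing smaller fragments. If they do not strengthen, leave it at 50.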